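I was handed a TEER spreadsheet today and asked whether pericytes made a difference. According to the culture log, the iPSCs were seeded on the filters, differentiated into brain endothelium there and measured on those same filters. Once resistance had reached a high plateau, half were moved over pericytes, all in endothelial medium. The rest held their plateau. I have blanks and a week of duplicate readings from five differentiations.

Could the pericytes just be repairing a damaged control? That happens when differentiated endothelial cells are dissociated and replated without a day of 10 µM Y-27632, which can halve their TEER. These cells became endothelium on the filters and were never replated, so there is no such injury to rescue.

I'll do the ordinary analysis. I'll subtract blanks, multiply by filter area, average duplicates and compare peaks within each differentiation. Then I'll report the mean paired difference with its confidence interval, reading a consistent gain as a tighter paracellular barrier.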